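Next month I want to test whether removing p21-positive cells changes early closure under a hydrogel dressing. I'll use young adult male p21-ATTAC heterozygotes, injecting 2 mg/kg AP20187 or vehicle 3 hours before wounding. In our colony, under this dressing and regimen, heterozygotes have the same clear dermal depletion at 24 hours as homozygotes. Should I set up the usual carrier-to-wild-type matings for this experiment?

Look at dermal depletion before choosing the breeders. Ours is clear and equal in both genotypes under the very conditions I'll use, so heterozygotes will do.

I would worry if I were reading a heterozygote null with no cell counts. In young males, a single dose before wounding delays early closure in homozygotes without a significant effect in heterozygotes. Different labs get different results, which is why each needs to check its own mice, and our counts are that check for depletion. Whether the genotype gap reflects too little caspase or chance in small groups, a second copy buys no extra clearance here.

My timing also suits the question, whereas a day 3 injection would come too late for early closure. I'll inject intraperitoneally as scheduled, photograph on days 0–3, and compare percent closure with vehicle. If the curves overlap, I'll consider a real null, group size and surviving p21-positive cells.

Rebreeding would cost months for no gain. I'll set up the usual matings.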